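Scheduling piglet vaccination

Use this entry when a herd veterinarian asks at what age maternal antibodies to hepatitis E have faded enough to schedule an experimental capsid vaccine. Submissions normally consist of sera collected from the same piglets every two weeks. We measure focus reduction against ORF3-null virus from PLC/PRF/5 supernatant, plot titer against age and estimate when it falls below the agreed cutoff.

1. Incubate clarified stock in 1% sodium deoxycholate for 2 hours at 37°C. These cells envelop the virus even without ORF3, so untreated stock conceals maternal antibodies and suggests vaccinating too early.
2. Ultrafilter at 50 kDa, retain the virus and check a processed blank, since residual detergent harms cells.
3. Retitrate, because processing can change infectivity.
4. Compare control sera on treated and mock-treated stock to verify that the capsid is now exposed.
5. Estimate the age using only stripped-virus titers, since negatives against untreated virus cannot show that antibodies have waned.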